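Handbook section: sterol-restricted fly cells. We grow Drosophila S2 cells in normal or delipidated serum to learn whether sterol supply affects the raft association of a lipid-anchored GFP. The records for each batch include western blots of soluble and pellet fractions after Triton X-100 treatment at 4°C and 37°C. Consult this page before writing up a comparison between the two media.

These blots arise from detergent dissolving some membranes and leaving others to sediment. Chilling preserves even feeble association, whereas 37°C disrupts even firm association, so both can mask an effect of the medium.

1. Extract normally fed cells at several temperatures near 20°C, because that figure is only lightly tested. Select the point where release begins, since weakened association should fail there.
2. Fix that setting before comparing media, so the outcome cannot steer your choice.
3. Treat washed cells with pre-equilibrated 1% Triton for 10 minutes at 4°C, your setting and 37°C. Use a controlled block, as drift near the transition changes recovery.
4. Collect pellets at 1,000 × g for 5 minutes. Clear supernatants at 17,000 × g for 10 minutes without changing temperature, to preserve the partition.
5. Blot matching proportions, including cytosolic GFP samples to expose incomplete lysis.
6. Apply Welch's t-test to intermediate-temperature pellet/soluble ratios from three or more cultures, because batches vary. A decrease confined to this temperature means association is weakened but still present.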